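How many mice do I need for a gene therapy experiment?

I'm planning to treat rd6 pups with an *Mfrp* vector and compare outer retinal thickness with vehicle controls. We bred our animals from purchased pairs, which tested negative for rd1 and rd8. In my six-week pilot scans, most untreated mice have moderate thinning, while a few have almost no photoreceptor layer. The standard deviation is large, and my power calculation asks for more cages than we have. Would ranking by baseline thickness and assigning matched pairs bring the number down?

Best answer: Test the pilot mice and breeders for *Pde6b* rd10 before calculating anything. Purchased rd6 stock can carry it, and homozygotes lose the outer nuclear layer by six weeks. Matching would leave you treating a defect that *Mfrp* cannot correct. Your rd1 assay reads exon 7, so amplify exon 13 and Sanger sequence c.1678C>T. Breed only from noncarriers, then estimate the variance from their offspring. Scan those litters by OCT at four and six weeks, since any remaining severe subset suggests another mutation that your panel omits.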